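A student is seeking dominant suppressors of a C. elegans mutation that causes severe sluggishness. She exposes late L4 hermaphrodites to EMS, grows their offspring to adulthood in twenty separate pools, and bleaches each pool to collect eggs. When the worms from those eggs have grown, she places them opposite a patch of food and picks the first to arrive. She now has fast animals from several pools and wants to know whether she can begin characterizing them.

The bleaching step means that the animals she picked belong to the F2.

**Question 1. When would treating late L4 parents be a concern?**

It would matter if she picked F1s by phenotype. EMS lesions can become mutations several divisions after exposure, so an F1 from an older parent may have mutant body tissues and a nonmutant germline. Treating at about L2 reduces that risk.

**Question 2. Should she start again with younger larvae?**

No, her L4 treatment was appropriate. An induced suppressor in one of her F2 animals arrived through an F1 egg or sperm, so it has already shown that it can be inherited. This holds for both dominant and recessive alleles.

**Question 3. What should she do next?**

She should carry on normally, singling the fast animals, retesting their progeny and keeping one line per pool. Because an F2 selection also recovers recessive suppressors, she should cross each line into the starting mutant background and test the suppressor heterozygotes for speed. Confirmed lines can then be backcrossed and mapped.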